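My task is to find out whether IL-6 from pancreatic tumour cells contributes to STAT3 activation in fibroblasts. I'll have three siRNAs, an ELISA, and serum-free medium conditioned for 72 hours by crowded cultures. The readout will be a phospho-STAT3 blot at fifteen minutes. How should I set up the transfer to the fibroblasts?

I'll be removing only part of what may be a large excess, and a system with input to spare hardly registers that. In virus-like particle assays, supplying recipient cells with extra replication proteins can hide real inhibition, probably by easing competition, though possibly by pushing the signal to a plateau.

My excess would come from three days of crowded culture. Residual IL-6 and related cytokines might hold STAT3 at maximum, making IL-6 look irrelevant. Neat glioblastoma medium can mask IL-8 knockdown, probably through saturation, but for my cells this is only a suspicion.

To settle it, I'll titrate control medium until the signal falls, including 1:5, 1:20, 1:50 and 1:100. The glioblastoma starting point of 1:20 is just a guide. I'll transfer control and knockdown media at the same submaximal strength, using them neat only if neat is already below the plateau.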